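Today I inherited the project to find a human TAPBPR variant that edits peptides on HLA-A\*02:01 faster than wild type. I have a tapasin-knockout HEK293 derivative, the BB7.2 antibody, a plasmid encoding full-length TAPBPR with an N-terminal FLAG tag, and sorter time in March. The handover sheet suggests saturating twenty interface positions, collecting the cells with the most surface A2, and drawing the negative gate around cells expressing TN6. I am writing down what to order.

The decision that matters most is the membrane anchor. Our plasmid makes a protein that stays mostly in the ER and Golgi, where it probably chaperones partly folded MHC-I quite permissively. TN6 is inactive against folded molecules, but in this backbone I should expect it to rescue about as well as wild type. My negative gate would sit on positive cells, and poor editors would survive the sort.

1. I will order the luminal domain fused to the HLA-G transmembrane domain, in wild-type and TN6 versions. This chimera reaches the surface, and its rescue is sensitive to TN6.
2. I will keep the native format for measuring intracellular chaperoning, with empty vector as baseline and a core-disrupting mutant as an inactive control.
3. Before making libraries, I will run wild type and TN6 in both formats and calculate (mutant − vector)/(wild type − vector) from A2 fluorescence. I expect native TN6 to be high and chimeric TN6 to be near zero. If the latter rescues, I must stop treating brightness as editing.
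4. I will stain FLAG on intact and permeabilized cells for surface and total TAPBPR. An active protein can fail to rescue, possibly by accumulating inside and trapping MHC-I.
5. I will mutagenize the chimera's interface, including residues near the MHC-I α2 helix, and sort for high A2. With a native library sorted alongside, I can favor tolerant positions and substitutions that enrich more in the chimera.
6. I will purify ectodomains of hits and their combinations, then follow fluorescent peptide loading by polarization. The placeholder peptide must be moderately stable, with little spontaneous exchange. A single-exponential fit at each TAPBPR concentration gives an apparent rate, and the slope of rate against concentration ranks the editors.

The pilot is essential because the TN6 contrast is known from overexpression in just one line. Another allotype would need fresh controls, as even the wild-type chimera fails to rescue HLA-A\*01:01.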